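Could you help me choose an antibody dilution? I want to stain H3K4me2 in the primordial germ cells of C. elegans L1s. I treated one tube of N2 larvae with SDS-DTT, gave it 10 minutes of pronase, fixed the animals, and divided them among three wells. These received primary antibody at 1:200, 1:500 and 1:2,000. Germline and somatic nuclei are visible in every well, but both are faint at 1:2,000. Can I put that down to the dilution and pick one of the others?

Yes, you can read this as an ordinary titration.

Faint staining needs more caution when different strains have each received the same pronase time. Even without a reported cuticle defect, one strain may open in 7 minutes while another needs 15–30 or resists altogether. In that kind of comparison, each tube should be stopped when fragments and single cells begin to increase. Your larvae are one strain, digested together and divided after fixation, so all three wells drew on the same permeabilized population.

Here is how I would proceed.

1. Image several animals from each well with identical settings, chosen so that the brightest nuclei do not saturate.
2. Measure mean fluorescence in each germ cell nucleus and in nearby cytoplasm.
3. Compare nuclear signal with that background at 1:200 and 1:500. Choose the dilution with better contrast, or 1:500 if they perform alike.
4. Include a well without primary antibody in your next run to check background from the secondary.

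There is no need to repeat the digestion before making your choice.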